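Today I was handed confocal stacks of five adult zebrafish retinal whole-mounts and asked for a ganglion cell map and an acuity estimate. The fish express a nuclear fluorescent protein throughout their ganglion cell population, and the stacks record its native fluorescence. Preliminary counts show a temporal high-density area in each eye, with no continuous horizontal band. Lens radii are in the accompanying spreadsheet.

Does the missing band need explaining? With cresyl violet on a fish with thick vitreous, I would wonder. Gel left along the meridian can keep dye from the cells, breaking up a streak and lowering its peak while the periphery looks fine. But these cells make their own label. No dye had to pass through the vitreous, so that cause is absent and I have no reason to request new dissections.

I will map them as usual. I need to outline each retina and count about 200 systematically placed sites, aiming for a coefficient of error under 0.1. Then I will halve the grid size over the temporal area to find the peak density D in cells/mm², counting through the depth of the layer.

For each eye, focal length f is 2.55 times the lens radius in millimetres, and a millimetre of retina spans a = arctan(1/f) degrees. Acuity follows as √D/(2a) cycles/degree. I will report the topography as counted and describe the acuity as anatomical, since behavioural values are usually lower.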